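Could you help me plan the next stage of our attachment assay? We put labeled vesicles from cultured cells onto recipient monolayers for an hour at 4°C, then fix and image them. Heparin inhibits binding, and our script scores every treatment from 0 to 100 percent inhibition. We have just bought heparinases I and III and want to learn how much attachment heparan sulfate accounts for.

Change the scoring first, because it cannot represent an increase. Heparan sulfate sometimes shields cells from vesicles despite clear inhibition by heparin, which has broader binding habits. For fibroblast material, allow for two to three times more attachment after digestion. Other groups see differing effects, so treat your pairing as untested.

Next, give the camera the same freedom. Pick the exposure with an enzyme-treated sample and confirm proportional readings over roughly 0.1 to 5 times the mock signal.

For recipients, use I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C, then stain for residual chains. In another arm, give vesicles half those doses overnight at room temperature. Repurify them alongside mocks, confirm loss by ELISA, check size and brightness, and equalize particle numbers.

Have the script return exp(mean(ln(treated/mock))) from fluorescence per nucleus in independent paired runs, with a t-test on the logs. Values below one favor an attachment site, and values above one favor a shield. Neither tells you about uptake.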